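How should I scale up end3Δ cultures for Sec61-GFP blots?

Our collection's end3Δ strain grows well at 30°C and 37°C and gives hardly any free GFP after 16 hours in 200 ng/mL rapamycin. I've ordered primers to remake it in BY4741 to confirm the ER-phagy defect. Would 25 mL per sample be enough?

Volume won't rescue this experiment, because fresh end3Δ cells die extensively during that treatment. The null should be temperature sensitive, so your stock is probably suppressed, although growth alone cannot prove it. Check your remake at 37°C and measure its dead fraction in rapamycin.

Plan around auxin degrons on End3 and Pan1. Give 250 µM auxin for 90 minutes, confirm depletion, and add rapamycin. Score the percentage of Atg11 puncta containing Atg40 at zero and three hours. Vehicle and auxin-treated untagged controls should rise about threefold, while a blunted rise indicates an early defect.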